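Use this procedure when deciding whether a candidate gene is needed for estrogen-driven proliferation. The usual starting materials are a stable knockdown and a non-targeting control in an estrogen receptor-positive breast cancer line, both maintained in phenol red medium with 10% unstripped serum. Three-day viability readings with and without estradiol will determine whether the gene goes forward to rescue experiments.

1. Plate both populations at roughly 10,000 cells/mL and leave them overnight. Crowded cultures quickly accumulate secreted factors that obscure estradiol stimulation, so a knockdown that merely alters cell number could appear to alter hormone dependence.
2. Take off all the plating medium and add fresh, warm medium with 1 nM estradiol or matched vehicle. Spiking the wells would retain the overnight secretions.
3. Renew the entire volume every 24 hours in all groups. This step matters most, because repeated spikes, stronger doses and top-ups leave conditioned medium on the cells.
4. Compute (estradiol − blank)/(vehicle − blank) separately for each population, since their baseline growth may differ. Verify with counts, since knockdown may alter metabolism.
5. Require clear stimulation in the non-targeting control before judging the gene. A flat control leaves no response to lose, and it does not demonstrate saturation by background estrogen.
6. Advance genes whose knockdown reproducibly lowers the ratio in subconfluent wells. First check the schedule against unchanged medium in your control cells, because it has been examined in very few lines.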